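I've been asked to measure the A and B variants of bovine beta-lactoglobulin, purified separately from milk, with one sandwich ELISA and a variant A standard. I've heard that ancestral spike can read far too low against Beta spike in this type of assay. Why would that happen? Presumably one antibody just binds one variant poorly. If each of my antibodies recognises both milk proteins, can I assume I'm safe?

My explanation doesn't fit. With capture 875 and detector 876, ancestral spike reads around fourfold low even though either antibody alone binds both variants well. That capture antibody alters a distant domain in both proteins, which might obstruct detection more in one. But the variants or lots could instead differ in epitope exposure, glycosylation or integrity, so the cause is unsettled.

Separate binding tests therefore won't answer my question. Nor is the effect established for milk proteins, so I need to compare mine in the complete sandwich.

I'll take intact, purified A and B, prepared like my samples, and quantify them by A280. Then I'll run duplicate dilution series together and calculate r, the apparent concentration on the A curve divided by the known concentration. Parallel curves alone won't satisfy me, because a constant bias leaves them parallel.

For this job I can tolerate 0.8 to 1.2. If r stays there across dilutions, I'll share the A standard. Otherwise I'll give B its own curve and confirm recovery with a second B preparation of known concentration.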